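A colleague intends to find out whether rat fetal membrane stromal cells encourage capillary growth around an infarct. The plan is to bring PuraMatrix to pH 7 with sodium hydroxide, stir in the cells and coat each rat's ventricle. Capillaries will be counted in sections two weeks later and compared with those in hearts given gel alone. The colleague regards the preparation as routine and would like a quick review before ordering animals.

The sodium hydroxide step increases death of these cells within ten minutes, so unchanged capillary counts could simply reflect a damaged graft. Sonicating and centrifuging the neutral gel would trade that problem for another, since it spares cells but is almost lost from the beating heart within an hour. Acidic gel stays attached and supports an hour's survival.

Revise the plan to use unneutralized 1.6% peptide in 20% sucrose, gently mixed with an equal volume of cells in Hanks' balanced salt solution just before coating. Give controls the same 0.8% gel without cells.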